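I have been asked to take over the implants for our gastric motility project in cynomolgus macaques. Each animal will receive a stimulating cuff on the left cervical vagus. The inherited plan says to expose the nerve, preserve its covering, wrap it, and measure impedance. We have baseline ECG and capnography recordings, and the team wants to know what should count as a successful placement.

My first concern is what I will be wrapping. In rhesus macaques, the sympathetic trunk can fuse with the vagus, so preserving the covering can trap both while impedance looks normal. I cannot assume cynomolgus anatomy matches, but I need to look, especially since we will attribute any stomach response to the vagus.

I will follow the trunk through the entire exposure under the microscope, suspecting fusion if it is missing. A distinct trunk gets moved aside. A fused one requires gently opening the shared epineurium and separating the nerves with their fascicles intact. No coil may enclose it.

Then I will borrow the rhesus check, using propofol, spontaneous breathing, and biphasic pulses at 30 Hz and 100 µs per phase, upward from 0.2 mA. Trains must last 30 seconds, with rests at least as long, because slowing starts late. In rhesus, breathing should repeatedly slow by over 20% with little cardiac change. Acceleration of the heart would send me back to inspect and reseat.

Those expectations are thinly supported even in rhesus, so I will record our own current-response curves. Passing will not exclude sympathetic fibers inside the vagus.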